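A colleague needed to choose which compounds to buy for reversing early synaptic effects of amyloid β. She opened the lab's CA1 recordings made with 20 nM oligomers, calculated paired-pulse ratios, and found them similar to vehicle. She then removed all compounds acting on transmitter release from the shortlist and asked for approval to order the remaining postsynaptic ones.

Review: Hold the order, because similar ratios cannot eliminate presynaptic targets. Release can climb at low oligomer concentrations and drop at higher ones. Base the shortlist on FM1-43 or pHluorin imaging of oligomer and vehicle preparations, which bypasses postsynaptic receptors. AMPA receptors already desensitized at rest might disguise a climb, though that account lacks replication and findings on desensitization's normal role conflict. As a secondary check in your tissue, remeasure ratios with desensitization blocked by 100 µM cyclothiazide in both arms, using time-matched drug-free controls to measure its own action.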